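What does an inhibitor experiment measure if the inhibitor has a second job?

Bafilomycin stops lysosomes digesting proteins, so a protein bound for destruction ought to pile up there. But the pump it inhibits also acidifies the Golgi. After long treatment, a protein can collect in the Golgi instead, probably because its exit stalls, and its usual delivery to lysosomes is underestimated.

Catalase is added to honey to destroy peroxide and reveal peroxide's share of the antibacterial activity. It can also weaken another ingredient, methylglyoxal, so peroxide gets too much credit. In both cases, the reagent disturbs a second process that feeds the same measurement.

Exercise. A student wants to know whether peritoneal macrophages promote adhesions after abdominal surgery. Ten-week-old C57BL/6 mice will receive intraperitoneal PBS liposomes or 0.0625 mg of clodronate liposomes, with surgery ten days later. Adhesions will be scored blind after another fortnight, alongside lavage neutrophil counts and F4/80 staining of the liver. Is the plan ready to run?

Solution. The plan names one population but uses an agent that kills the macrophages that swallow it, wherever they live. Kupffer cells in the liver share that appetite, as the Golgi shares the pump, and liposomes reach them through lymph and blood. If liver or omental macrophages encourage adhesions, their contribution could be miscredited, like methylglyoxal's. Whether their turnover changes healing is unknown.

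The plan therefore needs more work. The small dose removes resident cavity macrophages without overt neutrophilia, yet most Kupffer cells disappear within 24 hours, and the omentum appears partly depleted. Neutrophil counts cannot reveal this. Nor can late F4/80 staining, because replacement Kupffer cells express F4/80, although they initially lack TIM4.

Sample lavage, liver and omentum at 24 hours, at surgery and at scoring. Record Kupffer totals and their TIM4-positive fraction. Add a depleted group given 100,000–200,000 purified congenic cavity macrophages on day eight, check where they settle, and test whether adhesions return to control levels.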